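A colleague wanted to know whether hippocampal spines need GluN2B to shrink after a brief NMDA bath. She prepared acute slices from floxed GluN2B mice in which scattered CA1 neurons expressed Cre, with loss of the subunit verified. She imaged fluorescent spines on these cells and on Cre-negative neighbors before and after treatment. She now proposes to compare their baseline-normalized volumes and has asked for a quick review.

Her comparison can proceed as proposed. Tests of this question go wrong when an allosteric inhibitor such as Ro 25-6981 stands in for loss of GluN2B. Current falls, but agonist still binds and signals through the cytoplasmic tail, so the subunit looks dispensable. Her Cre-positive neurons lack the subunit itself, including its binding site and tail, so no such signal can escape the manipulation. Adding a competitive antagonist is unnecessary. She should average late volume changes for each cell type within each mouse and test the paired differences.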